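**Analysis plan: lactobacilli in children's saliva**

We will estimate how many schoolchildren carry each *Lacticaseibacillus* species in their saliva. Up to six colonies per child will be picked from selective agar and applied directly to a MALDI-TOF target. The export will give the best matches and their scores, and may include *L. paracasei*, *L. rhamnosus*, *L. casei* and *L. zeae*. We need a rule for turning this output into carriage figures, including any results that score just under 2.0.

Hold every *L. zeae* call scoring 1.700–1.999 out of the species counts until DNA testing identifies it, even when *L. rhamnosus* appears nowhere in its best matches. Some *L. rhamnosus* isolates from probiotic supplements give exactly that output when spotted directly on a Microflex LT with the stock Biotyper 3.1.66 library. Whether this extends to oral isolates is unsettled, so ours will be coded as unresolved. Accepting the name would risk undercounting *L. rhamnosus* carriers, while a genus-only entry would contribute nothing to species carriage.

Held isolates will be processed as follows.

1. Restreak on MRS and incubate anaerobically for 72 h at 37°C.
2. Suspend colonies in 0.4 ml TE. Add 0.1 ml TE containing 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml). After 1 h at 37°C, pellet the cells and extract DNA.
3. Test first with PrI/RhaII, a primer pair that amplifies *L. rhamnosus* and leaves *L. zeae* unamplified. Each 20 μl reaction will contain buffer, 0.5 μM primers, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA. Use the MgCl₂ concentration and cycling conditions published for the pair.
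4. Include positive and negative controls in each run, and read the products on 1.2% agarose.
5. Assign positives to *L. rhamnosus* and confirm them with a second species-specific PCR. We will not substitute 16S sequencing, because it separates these species unreliably.
6. Test negatives that have amplifiable DNA for *L. casei* and *L. paracasei*. True *L. zeae* remains a possibility for these isolates, and any left unidentified will be tabulated separately.

Carriage of each species will be the number of children with at least one isolate assigned to it, divided by the number sampled. We will calculate it after the PCR results have been merged, counting any child with a confirmed PrI/RhaII-positive isolate as an *L. rhamnosus* carrier.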